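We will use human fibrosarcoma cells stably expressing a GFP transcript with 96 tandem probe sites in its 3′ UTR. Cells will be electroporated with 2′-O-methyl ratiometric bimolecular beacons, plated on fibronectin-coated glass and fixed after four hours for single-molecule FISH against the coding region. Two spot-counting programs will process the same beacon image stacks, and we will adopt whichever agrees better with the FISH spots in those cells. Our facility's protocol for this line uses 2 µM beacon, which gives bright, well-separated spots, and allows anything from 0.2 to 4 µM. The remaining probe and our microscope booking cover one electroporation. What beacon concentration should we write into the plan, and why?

Start with what this electroporation has to deliver. You need beacon images in which individual transcripts can be counted, together with FISH images of the same cells to judge the two programs against. Concentration matters only insofar as it makes that comparison fair and relevant to your later work.

A recommended concentration can mislead when it was worked out for another cell type or a different number of binding sites. Yours comes from a protocol for this very line, and it already gives bright, separate spots. Going down toward 0.2 µM risks leaving many of the 96 sites empty, so that both programs miss transcripts because of poor labeling. Going up to 4 µM risks extra background with little to gain.

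Could the beacons interfere with the reference? They bind the repeats in the untranslated region, while the FISH probes bind the coding region, so competition should be slight. Could bright spots merge and spoil the counts? That mainly depends on transcript density, and the spots are known to be well separated. Any false beacon spots will be presented equally to both programs, since they receive identical stacks.

A subtler worry is that good images might let both programs perform equally well, which tempts us to dim the spots deliberately. But you are choosing software for the images you will normally collect. A winner on faint images need not be the winner on bright ones, and a tie under working conditions would usefully tell you that either will do. With only one electroporation, there is little reason to gamble on a weak signal.

Write 2 µM into the plan, because it is the established working condition for these cells and nothing in your comparison undermines it. As one precaution, set each program's thresholds on a few cells and score agreement with FISH on the remaining ones. I am confident in this concentration, though the programs may finish close together.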